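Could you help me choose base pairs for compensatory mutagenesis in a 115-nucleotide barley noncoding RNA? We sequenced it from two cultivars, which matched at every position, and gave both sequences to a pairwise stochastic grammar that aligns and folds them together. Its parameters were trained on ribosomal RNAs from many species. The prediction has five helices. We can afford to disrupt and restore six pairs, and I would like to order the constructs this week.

Refold the RNA with a more diverged partner, or alone, before ordering anything. A grammar trained on diverged homologs can learn that conservation signals pairing. Your cultivars agree everywhere, including in loops, so it may be adding false pairs. Compared with single-sequence folding, expect no more true pairs and a positive predictive value (PPV) perhaps 5 to 10 points lower. Each false pair you choose wastes a set of constructs.

1. Search other plants for a homolog of about 55–80% identity. Such a partner can substantially improve both sensitivity and PPV, whereas sensitivity gains largely vanish above 90% or below 25%.

2. Train the pairwise grammar and its parent single-sequence grammar on the same structures. Fold some other RNAs of known structure alone, against themselves, and against diverged homologs, scoring only the target each time.

3. Calculate sensitivity as correct/reference pairs and PPV as correct/predicted pairs. Sensitivity divided by PPV gives predicted pairs per reference pair. If self-comparison raises that ratio while sensitivity stays flat, your model overcalls. If sensitivity collapses, check the implementation. Bin the homolog results by identity to confirm that your chosen partner lies in a useful range.

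4. From the emission parameters, calculate P(base pair unchanged) / [P(first unpaired base unchanged) × P(second unpaired base unchanged)]. A value above one suggests that identity encourages pairing, although transitions also contribute.

5. Choose your six pairs from the barley structure predicted with the diverged homolog. If you can find only identical partners, choose from the single-sequence fold and keep the cultivar run as a control.

The checks are worth doing because the evidence for this bias is limited to one grammar on short RNAs, and the conservation explanation has not been tested separately.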